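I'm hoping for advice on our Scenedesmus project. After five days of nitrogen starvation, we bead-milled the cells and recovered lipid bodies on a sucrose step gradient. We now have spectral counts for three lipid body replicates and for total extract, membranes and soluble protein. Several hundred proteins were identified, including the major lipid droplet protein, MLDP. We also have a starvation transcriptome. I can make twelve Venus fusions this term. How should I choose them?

Spend most of your twelve fusions on the proteins that are most plentiful in the lipid body fraction.

It is tempting to demand enrichment and use MLDP as the yardstick. After harsh disruption, however, even a true, abundant coat protein can have a ratio near one against all three controls. MLDP's ratio should neither set your cutoff nor send you back to the bead mill. Enrichment also lets through many doubtful proteins with very few spectra.

First, check that the fraction contains intact droplets by staining, and that MLDP is among its abundant proteins.

Second, restrict the table to identifications supported by at least two peptides and seen in each lipid body replicate.

Third, compute abundance as (count/length) divided by the sample's sum of (count/length), and take the replicate mean. Calculate a separate lipid body ratio against each control, flagging proteins missing from that control.

Fourth, build a pool in which any single qualification suffices: top 10% abundance, more than tenfold enrichment against any control, detection only in lipid bodies, more than fivefold transcript induction, or lipid-related homology.

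Fifth, set aside evident contaminants, such as photosystem subunits, and order the pool by abundance. Between near equals, take the one enriched against all controls. Make sure two or three picks are abundant but unenriched, especially if they look like coat proteins. Induction can get a scarce protein into the pool, but should not move it up. A missing hydrophobic anchor should not move anything down.

Finally, image each fusion alongside a spectrally compatible neutral lipid stain. Plan on fewer than half colocalizing, and interpret failures in another host cautiously, because binding partners may be absent.

These thresholds are starting values with a thin basis, so watch whether your hits cluster near the top. If a cleaner preparation strongly enriches known coat proteins, ratios may merit more weight.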